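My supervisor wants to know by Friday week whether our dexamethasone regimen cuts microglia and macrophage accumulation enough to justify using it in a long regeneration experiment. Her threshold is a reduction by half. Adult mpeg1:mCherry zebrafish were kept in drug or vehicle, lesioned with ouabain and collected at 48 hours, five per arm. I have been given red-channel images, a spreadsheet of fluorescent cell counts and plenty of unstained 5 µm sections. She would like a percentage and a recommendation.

The percentage is only as good as the counts beneath it, and I cannot use this spreadsheet for it. Two days after a destructive lesion, mCherry labels only some of the apparent macrophages, even though it labels essentially all leukocytes in healthy retina. Nor can I assume that the error cancels. The ratio of red counts equals the true ratio multiplied by the ratio of labelled fractions. If the drug changes recruitment or activation, those fractions could differ, either exaggerating or hiding its effect.

I need to recount from the spare sections.

1. I will block in 20% goat serum for 30 minutes, apply titrated rabbit anti-zebrafish L-plastin overnight, add a far-red secondary for one hour and counterstain with DAPI.
2. On three or four coded, non-adjacent sections per fish, I will outline the retina between the bases of the outer nuclear and ganglion cell layers. Where the latter is destroyed, I will follow the edge of dense DAPI staining.
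3. I will count every intact nucleus within L-plastin-positive cytoplasm, red or not, leaving out engulfed pyknotic nuclei.
4. I will calculate 100 × count / length in µm along the outer nuclear layer's base. Area would mislead if the drug alters swelling.
5. In both arms, I will stain neighbouring sections for Mpx and with H&E. I expect few neutrophils and mainly irregular, vacuolated cells containing debris. If neutrophils are common, I will subtract their density.
6. Using one mean per fish, I will calculate the reduction as 100 × (1 − drug mean / vehicle mean), with a confidence interval, and compare it with her threshold.

I will also report 1 − (double-positive / L-plastin-positive cells) for each arm, since I have no established correction factor to borrow. My recommendation will note that macrophage identity rests on morphology and scarce Mpx, with lymphocytes untested.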